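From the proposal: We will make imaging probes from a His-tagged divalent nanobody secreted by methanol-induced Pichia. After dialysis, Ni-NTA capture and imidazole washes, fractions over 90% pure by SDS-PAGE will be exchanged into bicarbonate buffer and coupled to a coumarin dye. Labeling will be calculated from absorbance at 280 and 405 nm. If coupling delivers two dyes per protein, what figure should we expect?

Review: The material is approved by a test that sees protein, then measured by one that sees anything colored. An impurity that clings to the product can follow it through purification, pass the first test and contribute to the second.

Nanobodies made this way can carry a tightly bound yellow pigment, however clean the gel. Its broad peak near 400 nm would be counted as coumarin, and any absorbance it adds at 280 nm as protein, so your figure could miss two in either direction, and a batch might be wrongly accepted or rejected.

Please remove it before coupling. It survives imidazole, 1 M NaCl and Triton X-100, but the detergent lauryldimethylamine N-oxide (LDAO) releases it from nanobodies without noticeable protein loss. After the imidazole wash, apply 20 column volumes of 1% LDAO in 20 mM Tris, 150 mM NaCl, pH 8.0, then 30 without detergent, and elute with 300 mM imidazole. Try small portions with and without LDAO first, and adopt the wash if the treated protein keeps its antigen binding and has no detectable absorbance from 350 to 500 nm.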